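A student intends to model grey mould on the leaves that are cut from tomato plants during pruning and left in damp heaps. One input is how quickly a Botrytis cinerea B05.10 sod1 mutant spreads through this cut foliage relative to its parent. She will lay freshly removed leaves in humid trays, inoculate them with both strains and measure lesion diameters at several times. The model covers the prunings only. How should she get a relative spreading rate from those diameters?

Begin with what produces a diameter. After a delay for germination and penetration, a lesion advances outward. While that advance is roughly steady, its diameter is d(t) = 2v(t − t₀), where v is the radial speed and t₀ is the apparent delay. A single reading mixes speed with delay, but subtracting two readings removes the delay:

v = [d(t₂) − d(t₁)] / [2(t₂ − t₁)].

The speed belongs to a particular strain in a particular tissue. That causes trouble when detached tomato is used to judge virulence in general, because sod1 mutants lose little there and considerably more on attached bean, Nicotiana benthamiana and Arabidopsis. Here, however, the model concerns cut tomato foliage itself. Whether species or detachment lies behind the milder defect, the prunings share both with the test leaves. The planned assay measures the right quantity.

The steps follow directly.

1. Cut leaves of the age and cultivar that would be pruned, taking them from five plants in each of three runs.

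2. Suspend ungerminated conidia at 100,000/mL in Gamborg's B5 with 25 mM glucose. Apply 20 µL droplets, with at least three per plant and strain, pairing the strains on comparable leaflets.

3. Measure two perpendicular diameters at, for example, 48, 60 and 72 hours, and average each pair. Stop following a lesion when it meets an edge or a neighbour, and record sites that never spread separately.

4. Regress diameter on time for each lesion and halve the slope to obtain v.

5. Average the speeds by strain within each plant and calculate R = v(mutant) / v(parent). Estimate the mean of log R and its confidence interval, allowing for run, and transform back.

A ratio near one would be a valid answer for this material. She should go ahead with the trays and enter R in the model as the relative spreading rate on cut tomato foliage.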